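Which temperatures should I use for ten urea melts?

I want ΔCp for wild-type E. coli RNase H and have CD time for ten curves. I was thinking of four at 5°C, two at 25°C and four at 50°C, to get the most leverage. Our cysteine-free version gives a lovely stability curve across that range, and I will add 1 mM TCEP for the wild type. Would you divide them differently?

Yes. Run pairs at 15, 25, 35, 42 and 50°C, provided the warm samples stay soluble and retain native baselines.

Your variant is a poor guide here. Below 15°C, the wild type's apparent ΔG flattens out instead of declining. The effect depends on one cysteine, yet survives TCEP and overnight equilibration. It is attributed to a breakdown of two-state behavior, although the mechanism remains unsettled.

With your layout, expect the 5°C value to be roughly 1 kcal/mol above the proper curve and ΔCp to come out about a quarter low. You would never notice, since three temperatures always satisfy a three-parameter equation, however many replicates you collect.

Fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin. Ts marks maximum stability, and ΔHs is the unfolding enthalpy at that point. Give the 15°C samples at least a night to equilibrate, and refit without them to see whether ΔCp shifts beyond its uncertainty. If you later measure anything colder, compare it with the extrapolated curve, and report plateau points separately from the fit.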